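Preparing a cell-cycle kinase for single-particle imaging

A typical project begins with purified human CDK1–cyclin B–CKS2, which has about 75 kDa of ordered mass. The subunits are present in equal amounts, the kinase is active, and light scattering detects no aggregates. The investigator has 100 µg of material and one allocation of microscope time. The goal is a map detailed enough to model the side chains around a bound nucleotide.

Add about 200 µM of a lysine-rich additive peptide to the chilled complex before freezing, keeping the protein at 0.4 mg/mL. Use the 21-residue additive that resembles the cyclin B1 amino terminus, since similar composition does not guarantee similar behaviour. Prepare holey gold grids with and without it in the first session.

The precaution is worthwhile because assemblies of this family can settle into essentially one orientation. Purity offers no protection, and the resulting density is stretched along the beam. Stage tilt increases the effective ice thickness and, at 30°, supplies just half the Fourier coverage required. With the views corrected in the sample, resolutions around 2.3 Å become possible.

Verify the correction before spending the allocation. Process a minimum of 500 movies from each preparation to a 3D map, then examine angular spread and resolution by direction. Accept only broad coverage without streaking. This check is essential because the additive has seen little testing. Omit it if the untreated grids pass, and otherwise remember it when interpreting unexpected density in substrate-binding grooves.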